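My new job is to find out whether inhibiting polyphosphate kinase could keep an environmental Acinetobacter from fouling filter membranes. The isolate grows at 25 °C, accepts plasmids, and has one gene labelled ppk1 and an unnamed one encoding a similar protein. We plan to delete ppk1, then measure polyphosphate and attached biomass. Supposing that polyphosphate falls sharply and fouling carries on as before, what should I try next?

That outcome would be a negative result from one gene, in a cell that may have two for the job. Depleting a product identifies a major supplier. It doesn't identify which enzyme a behaviour depends on, and that can be a copy whose contribution hardly registers.

Our labelled gene would be the major supplier, and the unnamed one would be untested. Moving on to another pathway could cost us an inhibitor that works by blocking both.

There is a precedent in A. baumannii, where disrupting PPK1B can lower polyphosphate and leave biofilm intact, while disrupting PPK1A can weaken biofilm and leave polyphosphate about normal. The mechanism is unknown and other labs' results are mixed. For our isolate, this is only a suspicion to check.

So next I'll search the genome by protein similarity for every PPK1 and for other polyphosphate-making families, including PPK2. I'll delete each candidate separately, beginning with the unnamed gene, and compare cultures of matched passage history. Every mutant goes onto membranes, however ordinary its polyphosphate looks. If one fouls less, restoring the gene on a plasmid should restore fouling. If none does, I'll combine the deletions before advising that we give up on the family.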